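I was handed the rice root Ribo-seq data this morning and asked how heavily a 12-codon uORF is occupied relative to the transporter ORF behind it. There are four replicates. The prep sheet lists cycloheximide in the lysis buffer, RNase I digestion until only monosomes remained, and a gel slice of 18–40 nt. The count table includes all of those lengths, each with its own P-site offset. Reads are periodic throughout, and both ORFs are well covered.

Is there any reason not to divide one density by the other? I would hesitate if these libraries came from a 27–36 nt slice. That loses the roughly 21–25 nt footprints of ribosomes with empty A-sites, which turn up even with cycloheximide. Since they can cluster near start codons, a uORF this small would probably come out somewhat low. Labs disagree on that pattern, so I would have to check it in libraries containing both sizes.

But this slice ran from 18 to 40 nt, and every length reached the table. Whatever share of these ribosomes left short footprints, I am already counting them. The digest also left no disome population to be thrown away.

So I will do the ordinary calculation. For each replicate, I will divide the uORF's P-site count by 12, divide the transporter's count by its length in codons, and take the ratio. I will report the mean and spread of the four values, with the size window in the methods. No correction or new library is needed.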